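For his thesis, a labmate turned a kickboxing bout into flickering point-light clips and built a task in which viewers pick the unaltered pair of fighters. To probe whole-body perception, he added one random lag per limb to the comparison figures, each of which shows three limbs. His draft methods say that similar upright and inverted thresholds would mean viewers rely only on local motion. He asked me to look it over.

That conclusion would not follow, because lagging whole limbs produces similar thresholds even when viewers perceive bodies. Inversion probably hurts both alternatives equally when both look human.

I advised him to keep his three lags but distribute all three inside every limb, one per joint, shuffled anew for each limb. Shoulder, elbow and wrist then fall out of step, as do hip, knee and ankle, and inversion should roughly double the threshold. His present version becomes the matched control, where little or no cost is expected.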